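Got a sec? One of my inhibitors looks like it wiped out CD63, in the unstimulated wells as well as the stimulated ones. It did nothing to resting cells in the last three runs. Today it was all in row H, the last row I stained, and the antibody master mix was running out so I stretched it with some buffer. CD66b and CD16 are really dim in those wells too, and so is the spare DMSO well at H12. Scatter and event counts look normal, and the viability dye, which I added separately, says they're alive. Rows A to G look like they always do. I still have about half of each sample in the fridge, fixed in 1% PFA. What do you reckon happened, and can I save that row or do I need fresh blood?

That's almost certainly the stretched master mix. Three markers dropped together, and H12 dropped too despite never seeing inhibitor, so row H was simply understained. You may be able to rescue a qualitative answer, but today's row H values say nothing about the drug.

I'd try restaining today or tomorrow:

1. Take the row H leftovers plus unstimulated and stimulated DMSO leftovers from a good row. Fixation changes antibody binding, so you need controls with the same history.
2. Wash twice in PBS with 1% BSA to remove the PFA, spinning at about 500 g for 5 minutes.
3. Stain with fresh mix at your usual concentration for 30 minutes at 4°C in the dark. Keep detergent out, since most CD63 is inside the granules.
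4. Wash, acquire them together, and compare only within this restained set.

Check the controls first. If H12 now matches the equivalent DMSO well from the good row, that confirms the staining problem. If stimulated and unstimulated controls also separate clearly on CD63, you can read the inhibitor against them. CD16 may stay dim because some clones bind poorly after fixation, in which case gate on scatter and CD66b.

You'll need fresh blood if that CD63 separation has gone, either because fixation damaged the epitope or because it let antibody reach the internal pool and made resting cells bright. Also, if the leftovers were stained before fixing, the good rows have a head start, so treat the restain as a rough check only.

Either way, I wouldn't pool these intensities with your three live-stained runs. If you need a fourth replicate, add this inhibitor and its controls to your next scheduled donor. Make 15 to 20% extra mix next time, and keep that spare DMSO well in the last row, because it's what made this easy to diagnose.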